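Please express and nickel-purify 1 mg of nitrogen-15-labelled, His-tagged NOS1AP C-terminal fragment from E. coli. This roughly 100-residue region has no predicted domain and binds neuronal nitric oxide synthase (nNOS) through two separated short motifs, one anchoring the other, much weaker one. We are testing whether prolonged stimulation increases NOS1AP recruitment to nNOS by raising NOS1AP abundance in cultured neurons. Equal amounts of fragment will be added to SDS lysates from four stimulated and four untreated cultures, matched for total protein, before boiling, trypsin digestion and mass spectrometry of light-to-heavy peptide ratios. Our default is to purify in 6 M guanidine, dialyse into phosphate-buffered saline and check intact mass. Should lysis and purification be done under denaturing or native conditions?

The fragment serves as a mass spectrometry standard, so it must supply the same labelled peptides in the same amount to every sample.

Guanidine would unfold any structure needed for nNOS binding. However, the region has no predicted domain, and the standard is never required to bind anything. It will be boiled in SDS and digested alongside endogenous NOS1AP, so the behaviour of its two motifs does not affect the choice.

Guanidine could also interfere chemically. It precipitates with SDS and inhibits trypsin, but dialysis and subsequent dilution into lysate should leave negligible amounts. Unlike urea, it does not generate cyanate that carbamylates lysines, and it is compatible with nickel binding. It also suppresses bacterial proteases, which would threaten a probably disordered fragment during native lysis.

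Dialysis into saline could cause some precipitation, although a short region without a hydrophobic core has little need to refold. Such loss would reduce yield, but equal aliquots of one soluble stock would still give a common reference, and its absolute concentration cancels in the comparison between groups.

The His tag alters only the terminal peptide carrying it, leaving the internal peptides comparable. Nitrogen-15 changes mass with little effect on digestion or chromatography, and the planned intact-mass check should reveal truncation or poor incorporation. Co-purifying bacterial proteins would be minor additions shared by all eight samples.

Finally, the bacterial fragment lacks neuronal phosphorylation. Stimulation could therefore shift an individual peptide's ratio without changing protein abundance, but this would appear as disagreement among peptides, and native purification would do nothing to prevent it.

Native conditions thus preserve nothing that this measurement needs and increase the risk of proteolysis. Lysis and purification should proceed under denaturing conditions in 6 M guanidine, followed by dialysis into phosphate-buffered saline and the intact-mass check, as planned.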